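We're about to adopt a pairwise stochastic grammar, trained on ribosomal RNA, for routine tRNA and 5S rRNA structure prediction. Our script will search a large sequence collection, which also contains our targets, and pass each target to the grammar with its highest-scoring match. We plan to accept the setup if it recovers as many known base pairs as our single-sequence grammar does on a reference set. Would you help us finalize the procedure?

The most important change is to the search. Its best match will normally be the target itself, and self-alignment makes this sort of grammar overpredict pairing in these RNAs. Your acceptance rule would let that through, because recovery of known pairs stays about level while false pairs accumulate.

1. Filter the matches by identity, and take a homolog in the 55–80% band as the partner.
2. Have the script fall back to single-sequence folding when all matches are identical to the target.
3. For the acceptance run, train the two grammars on one set of structures and score the targets only.
4. Sum the correct, predicted and known pairs across targets. Report correct/known as sensitivity and correct/predicted as positive predictive value (PPV).

With your current script, you should expect PPV to land roughly 10 points below the single-sequence figure, with little change in sensitivity. With partners in the recommended band, both should land roughly 20 points above. Revise the partner selection, and base acceptance on both numbers.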